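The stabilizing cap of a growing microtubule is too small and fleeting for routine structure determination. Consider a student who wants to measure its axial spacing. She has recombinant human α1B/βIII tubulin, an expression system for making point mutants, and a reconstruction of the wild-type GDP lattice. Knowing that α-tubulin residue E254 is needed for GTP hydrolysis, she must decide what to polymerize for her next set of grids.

The usual choice is the smallest substitution, αE254Q, but alone it grows and nucleates too quickly, curves, and probably underestimates expansion twofold. She should instead copolymerize about 20% αE254Q with 80% αE254N, at 10 µM total with 1 mM GTP. Mixing probably interrupts small distortions that accumulate when every subunit is identical. She should adjust the ratio until growth speed matches wild type, then independently check nucleation, stiffness and protofilament number. The undecorated blend should exceed GDP spacing by about 2%, which is the best estimate available from a mimic.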